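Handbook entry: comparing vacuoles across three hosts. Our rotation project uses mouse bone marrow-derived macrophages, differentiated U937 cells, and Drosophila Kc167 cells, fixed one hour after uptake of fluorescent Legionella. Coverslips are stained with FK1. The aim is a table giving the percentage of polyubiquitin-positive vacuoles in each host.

1. Stain intact cells first, including wild type and translocation-defective dotA for every host. This usually suffices in the mouse and U937 cells, where about 55–80% of wild-type vacuoles should be positive.

2. Examine the cytosol under matched, unsaturated settings. FK1 stains it too, so simply counting rings can undercount a bright host. Experience with U937 differs among labs, and Kc167 masking is unconfirmed, so check our own stocks.

3. If the controls separate clearly, score intact cells. Count at least 100 vacuoles per replicate against a dotA threshold, locating them independently of FK1 to avoid favoring positives.

4. If cytosol conceals the wild-type rings, isolate vacuoles from all three hosts to remove it. Break cells gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Spin the postnuclear supernatant onto coated coverslips, fix, and stain, adding a membrane marker to exclude bare bacteria.

5. After isolation, verify that low-background cells score as before and dotA remains negative, because handling can alter signal. A gap between hosts that now closes probably reflected masking.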